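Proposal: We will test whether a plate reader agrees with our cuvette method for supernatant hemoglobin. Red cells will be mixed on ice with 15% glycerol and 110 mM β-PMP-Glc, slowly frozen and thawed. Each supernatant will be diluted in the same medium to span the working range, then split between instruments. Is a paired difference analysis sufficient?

Review: The cells get no warm contact with their additive before freezing, and such handling can make a protectant injurious. For reasons still unknown, this inhibitor leaves integrity 10–20 points below glycerol alone after cold mixing, whereas 5–10 minutes at room temperature makes it beneficial.

Extra lysis is thus likely, but it could mislead you only if you were judging preservation. Both instruments will read the same supernatant, diluted into range, so the number of cells that burst cannot favour either. Plot the paired differences against their means, and report bias and limits of agreement, allowing for dilutions that share a source. Mixing on ice can stay.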